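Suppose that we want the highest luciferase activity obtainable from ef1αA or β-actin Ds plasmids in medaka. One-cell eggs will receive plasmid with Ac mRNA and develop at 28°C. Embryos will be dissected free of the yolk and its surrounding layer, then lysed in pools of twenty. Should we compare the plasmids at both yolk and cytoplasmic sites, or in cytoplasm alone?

Testing different candidates under one habitual condition risks overlooking one that excels under another. RNA-making enzymes from phages, for example, can be wrongly discarded when a standard alkaline screen misses their taste for acid. Whole-egg lysates from medaka have this problem: the two promoters tie in cytoplasm, although ef1αA yields about 3.5 times more from yolk at one day.

For that hidden advantage to count, however, protein made outside the embryo must reach the assay tube. Here the dissection removes it. Material also crosses poorly from yolk into the embryo, so neither plasmid has a better site waiting to be found.

Use cytoplasm alone. Inject each plasmid at 10 ng/µL with 100 ng/µL Ac mRNA, dissect the embryos at the same age, and choose by activity per unit of total protein.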